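After a night in bafilomycin, a protein bound for destruction in lysosomes can be found sitting in the Golgi. The drug was supposed to stop its digestion, but the pump it inhibits also acidifies the Golgi, probably stalling departure.

In neuronal dendrites, blocking N-type calcium channels can actually raise calcium. Those channels activate potassium channels that end the voltage spike, so the spike lengthens and other routes admit more. Each experiment changes something besides the step under study.

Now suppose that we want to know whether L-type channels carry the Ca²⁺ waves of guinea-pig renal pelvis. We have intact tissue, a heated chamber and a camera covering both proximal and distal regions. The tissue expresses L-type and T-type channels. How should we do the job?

Any blocker we choose will meet related channels feeding one signal, and their combined response will look like its target's alone. T-type channels are our second process. They probably assist waves, unlike the opposing potassium channels, so inhibiting them accidentally would inflate the L-type role.

For guinea-pig, that is a suspicion. In mouse, two dihydropyridine L-type blockers disagree at 1 µM: isradipine abolishes detectable waves, perhaps partly through T-type block, while nicardipine spares them, perhaps because the Cav1.3 subtype is less sensitive. So we test both, beside the selective T-type blocker TTA-A2 and timed vehicle controls, rising tenfold from 1 nM to 10 µM. We measure frequency and distance travelled, and favour L-type dependence if both dihydropyridines suppress waves at submicromolar doses.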